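A hasty reader would blame the transgene when engineered fly larvae respond weakly to packets of nerve transmitter. Yet the genetic driver that expresses it in muscle can cause that change alone, by an unknown route. Wild-type larvae lack both, and can't separate them.

Similarly, cultured mast cells can seem to carry other blood cells' markers because they hold antibodies nonspecifically, probably via their granules. Leaving the antibodies out conceals this stickiness. Each control removes the tool together with the property under test.

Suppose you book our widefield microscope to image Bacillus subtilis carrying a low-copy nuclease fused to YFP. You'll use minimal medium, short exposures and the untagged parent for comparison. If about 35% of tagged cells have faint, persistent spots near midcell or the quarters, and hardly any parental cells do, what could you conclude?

You could conclude that the spots depend on the construct. But your parent also lacks the whole tool, and a tool's own effects inflate apparent specificity. YFP takes the place of the driver or antibody, so you might report fork binding where none exists.

In E. coli, weakly expressed, unfused fluorescent protein can form apparently motionless spots at those positions in some 30% of cells, with untagged cells below 1%. The explanation is unknown and reports are mixed. For Bacillus this is a suspicion that you should test.

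Bring a strain expressing only YFP from the nuclease's transcription and translation signals, and image it identically. Also bring verified non-replicating cells, and tagged replisome subunits of known stoichiometry to establish how few molecules we can detect. Report replication-associated binding only if your fusion reproducibly exceeds both the YFP-only and non-replicating samples.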